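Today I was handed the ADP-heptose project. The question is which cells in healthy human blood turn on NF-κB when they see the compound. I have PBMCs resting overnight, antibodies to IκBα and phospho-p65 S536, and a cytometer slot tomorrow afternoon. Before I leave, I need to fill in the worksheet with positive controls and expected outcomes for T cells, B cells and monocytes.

I should use 50 nM PMA alone for lymphocytes and 100 ng/mL ultrapure LPS for monocytes, alongside vehicle, all for 30 minutes at 37°C.

Under PMA, I'm entering "essentially all respond" for both T and B cells. Habit from cytokine staining would have me write "partial without ionomycin" for T cells, but protein kinase C can trigger IκBα degradation without that help. Writing "partial" could also let me accept a faulty run. If a big block of CD3-positive cells stays put, I'll investigate my aliquot, the water bath and the fixation.

For monocytes, I'm entering "no robust response" under PMA and "strong" under LPS. Lymphocytes shouldn't move with LPS. Each call requires lower IκBα plus higher phospho-p65 against the same donor's vehicle gate.

These expectations come from few donors, so tomorrow doubles as my check on shift sizes. If the controls work but T cells or monocytes ignore ADP-heptose, I'll prime for 16 hours with 1,000 U/mL IFN-γ, including a priming-only tube, before calling them unresponsive.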